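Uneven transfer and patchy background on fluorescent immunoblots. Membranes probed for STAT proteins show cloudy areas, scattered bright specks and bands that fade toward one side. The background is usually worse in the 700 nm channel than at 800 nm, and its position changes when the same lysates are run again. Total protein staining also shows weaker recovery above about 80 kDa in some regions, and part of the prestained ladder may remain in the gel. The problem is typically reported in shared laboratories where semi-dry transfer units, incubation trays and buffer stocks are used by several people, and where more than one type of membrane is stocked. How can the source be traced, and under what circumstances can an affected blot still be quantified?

There are probably two faults: uneven, incomplete semi-dry transfer, and background from an unsuitable membrane or dirty handling. Retained ladder and regional protein loss implicate transfer, while the shifting pattern argues against the lysates. These checks separate the causes, quickest first.

1. Scan an unused, wetted piece of each membrane. Standard PVDF often fluoresces at 700 nm, so standardize on nitrocellulose or low-fluorescence PVDF. Wet PVDF completely in methanol, since dry patches cause both clouds and poor transfer.

2. Incubate blank pieces with fresh buffer in a shared tray, shared buffer in a new tray, and fresh buffer in a new tray. Tray-dependent 700 nm signal suggests Coomassie residue, so clean with methanol and reserve trays for fluorescence. Replace any implicated buffer, label in pencil and trim off the blue dye front.

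3. Process another blank with blocker and secondary antibody. If specks appear, filter the blocker and spin down the antibody. Keep blots submerged and rocking, and include 0.1% Tween 20 with the secondary, plus 0.01% SDS for PVDF.

4. Transfer one lysate loaded across a whole gel, using clean electrodes, fresh buffer and a well-rolled stack of the specified thickness. Stain both gel and membrane. A weak region that stays with the same part of the unit on repeating suggests warped plates or uneven pressure, which a second unit will confirm.

5. If large proteins remain throughout the gel, reduce methanol to 10% and transfer longer. The fallback is cooled wet transfer at 100 V for 60 to 90 minutes.

An affected blot can be quantified when bands are unsaturated and free of specks, local background is even, and total protein staining shows uniform transfer at about 80 to 115 kDa across the compared lanes. Normalize to total protein in that region, because actin or GAPDH will miss losses at STAT size. If fading or clouds cross the bands, rerun the samples, even for phospho-to-total ratios.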